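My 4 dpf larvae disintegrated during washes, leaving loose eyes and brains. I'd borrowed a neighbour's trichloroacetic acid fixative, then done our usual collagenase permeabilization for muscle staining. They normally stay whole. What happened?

Almost certainly the collagenase was too much for TCA-fixed tissue. TCA precipitates proteins without cross-linking them as PFA does, so digesting the connective tissue probably left little holding the larvae together. The same combination is a handy way to isolate intact brains in bulk, but for muscle you need to avoid it.

Go back to 4% PFA, for two hours at room temperature or overnight at 4°C, with your usual collagenase step. If your antibody needs TCA, use 2% for about three hours, skip the collagenase and permeabilize with 0.5 to 1% Triton. Should penetration be poor, add seven minutes in acetone at minus 20°C.

Try five larvae per condition first, letting them settle by gravity between washes. If they break up even without enzyme, check your neighbour's TCA concentration and make it fresh.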